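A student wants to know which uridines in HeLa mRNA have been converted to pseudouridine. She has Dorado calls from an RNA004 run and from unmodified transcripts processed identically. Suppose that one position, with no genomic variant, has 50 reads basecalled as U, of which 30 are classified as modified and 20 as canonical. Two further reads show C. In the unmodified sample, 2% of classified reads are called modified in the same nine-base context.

**Does the scarcity of C reads weaken this call?**
No. Unlike RNA002, RNA004 often shows little U-to-C miscalling at genuine pseudouridines, so requiring it rejects real sites.

**What is the site's score?**
Subtract the 9-mer's background from Dorado's occupancy: 30/50 − 0.02 = 58%, which clears the 20% cutoff. The Cs are omitted because they might be mismapped.

**Is this a high-confidence site?**
Only if independent evidence, such as HeLa chemical mapping, supports it. Because laboratories disagree on performance, she should also test this context using modified and unmodified oligonucleotides.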